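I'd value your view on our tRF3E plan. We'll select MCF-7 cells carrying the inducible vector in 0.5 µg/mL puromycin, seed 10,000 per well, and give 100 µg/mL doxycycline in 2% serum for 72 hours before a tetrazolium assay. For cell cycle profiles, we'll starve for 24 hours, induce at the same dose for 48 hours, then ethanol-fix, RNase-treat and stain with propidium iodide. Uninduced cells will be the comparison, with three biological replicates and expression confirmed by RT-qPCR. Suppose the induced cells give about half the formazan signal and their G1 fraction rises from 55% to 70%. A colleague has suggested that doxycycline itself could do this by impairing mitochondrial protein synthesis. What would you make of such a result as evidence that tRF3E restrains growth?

Comparing induced with uninduced cells relies on the inducer being nearly inert. Tetracycline-controlled systems are designed to work at roughly 0.01–2 µg/mL doxycycline, usually in well-fed cultures. Your 100 µg/mL is about 200 µM, fifty times the top of that range. Mitochondrial translation is already impaired at a few µg/mL, and tens of µg/mL can slow mammalian cell proliferation. MCF-7 cells rely substantially on respiration, and 2% serum leaves less protein to bind the drug.

Your colleague's mechanism is therefore large enough to account for both results. Over 72 hours, fewer cells and altered reducing activity could readily halve the formazan signal. Mitochondrial stress could also hold starved cells in G1, producing a rise from 55% to 70%. Agreement between the assays offers little reassurance, because both compare heavily drugged cells with untreated ones. RT-qPCR would confirm that tRF3E was made without showing that it caused the change.

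I would expect substantial inhibition even without tRF3E, so I wouldn't count this result as evidence that it restrains growth. First check whether the intended dose was 100 ng/mL. Then titrate to the lowest dose that induces well, probably 0.1–1 µg/mL, and run empty-vector or scrambled-insert cells with and without doxycycline under identical serum and starvation conditions. Add direct cell counts alongside the tetrazolium assay. A fall in cell number and a rise in G1 beyond those in the doxycycline-treated control line would support your hypothesis.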